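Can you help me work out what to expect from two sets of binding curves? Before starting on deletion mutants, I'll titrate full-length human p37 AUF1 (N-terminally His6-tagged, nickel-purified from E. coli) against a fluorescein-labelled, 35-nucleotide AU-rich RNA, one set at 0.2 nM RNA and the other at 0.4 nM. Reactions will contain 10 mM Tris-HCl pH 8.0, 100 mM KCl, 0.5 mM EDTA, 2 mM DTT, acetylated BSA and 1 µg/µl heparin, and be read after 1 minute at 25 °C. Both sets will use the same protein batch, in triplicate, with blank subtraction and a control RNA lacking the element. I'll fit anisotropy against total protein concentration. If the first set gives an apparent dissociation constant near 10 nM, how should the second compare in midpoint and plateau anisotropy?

The straightforward expectation is that the curves will overlay. With RNA far below the dissociation constant, the fraction bound depends on protein concentration and hardly at all on RNA concentration. Anisotropy is a ratio of intensities, so doubling the probe doubles the fluorescence without changing the values for free or fully bound RNA.

What could undo this is fitting against total protein, since binding removes some protein from the free pool, and more RNA removes more. For one-to-one binding, the midpoint is the dissociation constant plus half the RNA concentration. That adds 0.1 nM in your first set and 0.2 nM in the second, moving a 10 nM midpoint to about 10.1 nM. p37 AUF1 forms dimers and can bind sequentially on an RNA of this length, but even allowing four monomers per RNA, the shift between sets is only roughly 0.4 nM, or 4%. Triplicate titrations are unlikely to resolve that. Depletion would become important only if a very small fraction of your protein were active, and nothing you describe suggests that.

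Heparin can weaken the apparent affinity, but both sets share it, along with the buffer and protein batch. They also share the one-minute incubation, and with protein in excess the approach to equilibrium is essentially independent of RNA concentration. Blank subtraction handles the proportionally larger background at 0.2 nM.

So the simple expectation holds. At 0.4 nM RNA you should see a midpoint near 10 nM and the same plateau anisotropy within error, with about twice the fluorescence intensity and perhaps slightly less noise.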